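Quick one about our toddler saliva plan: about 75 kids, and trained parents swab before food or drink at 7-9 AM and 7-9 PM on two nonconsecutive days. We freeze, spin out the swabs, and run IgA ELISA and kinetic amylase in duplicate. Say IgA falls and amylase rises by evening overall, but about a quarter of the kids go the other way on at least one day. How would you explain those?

The first step is to size the exception. If the days are roughly independent, a quarter of children reversing at least once corresponds to about 13% of daily pairs, or fewer per marker if either marker counts. That happens when the average change is only about 1.1 times the standard deviation of individual changes, which is unremarkable for saliva.

These assays were largely established on adult saliva, collected in ample volume from cooperative donors. They assume good recovery and reasonably consistent stimulation. Toddlers may barely wet a swab, chew it or cry, altering recovery, flow and amylase release. Those effects can plausibly flip a modest individual difference, and duplicate wells will not reveal them because both contain the same sample. Breast milk residue could add both proteins, but collection before feeding should make that uncommon.

Timing within the two-hour windows is another candidate. The samples remain 10 to 14 hours apart, so clock variation alone is unlikely to reverse a broad daytime trend. Time since waking matters more, because both markers change quickly then, but it should mainly add scatter and tip some borderline pairs.

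The likeliest explanation is therefore ordinary day-to-day and collection variability around a real average pattern. The reversals do not by themselves indicate a distinct subgroup or disturbed rhythms. Keep those children in the analysis, and check their recovered volumes, waking times, illness and distress. Only about one or two of 75 would reverse on both days by chance under this rough model, so a clear excess of large, repeated reversals would justify further sampling.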